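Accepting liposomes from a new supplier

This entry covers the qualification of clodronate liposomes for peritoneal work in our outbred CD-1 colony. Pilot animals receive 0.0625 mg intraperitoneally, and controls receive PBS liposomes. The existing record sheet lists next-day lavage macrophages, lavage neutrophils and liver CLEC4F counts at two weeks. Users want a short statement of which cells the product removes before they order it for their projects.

Even low intraperitoneal doses can destroy most Kupffer cells, whose successors acquire CLEC4F but initially lack TIM4.

1. Examine liver and omentum alongside lavage at 24 hours, because refilling later conceals losses.
2. At two weeks, count F4/80-high, CD11b-intermediate liver cells regardless of TIM4, so that newcomers are included.
3. Compare their TIM4-positive percentage with controls. A fall despite normal totals signals turnover.
4. List every affected tissue, even when neutrophils are normal, since they reflect only inflammation.
5. Repeat for each preparation, because other strains and suppliers remain poorly characterized.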